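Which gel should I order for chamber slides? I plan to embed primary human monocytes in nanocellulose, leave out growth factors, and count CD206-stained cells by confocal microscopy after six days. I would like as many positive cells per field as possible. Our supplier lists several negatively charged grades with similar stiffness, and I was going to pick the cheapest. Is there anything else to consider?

Ask for phosphorylated fibrils, even if that means changing supplier. Equally charged grades are not interchangeable: phosphate can turn most cells CD206-positive, carboxylate about half as many, and sulfate little more than plain cellulose. Start with 0.5% gel and keep it nearly undiluted. Combine 19 parts gel with one part 10× PBS, then 20 parts of that with one part dense cell suspension. Load your chambers and cover with medium. The evidence is limited, so first stain a trial slide alongside untreated and M-CSF/IL-4-treated cells from the same donor.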